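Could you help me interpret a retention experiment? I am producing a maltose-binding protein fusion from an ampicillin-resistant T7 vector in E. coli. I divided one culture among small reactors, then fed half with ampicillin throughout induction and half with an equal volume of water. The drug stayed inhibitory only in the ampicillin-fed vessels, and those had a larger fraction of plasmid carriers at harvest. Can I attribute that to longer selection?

Yes. That reading becomes doubtful when you preserve ampicillin by lowering β-lactamase expression, because the cells are also spared some protein synthesis. Your reactors all came from one culture and carry the same marker, and your water feed isolates the effect of adding drug.

Go ahead with the ordinary analysis. For each reactor, divide colonies on selective agar by colonies on plain agar, correcting for dilution. Report the difference between feeds with its uncertainty, alongside the drug measurements, and conclude that sustained selection increased the fraction of carriers.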